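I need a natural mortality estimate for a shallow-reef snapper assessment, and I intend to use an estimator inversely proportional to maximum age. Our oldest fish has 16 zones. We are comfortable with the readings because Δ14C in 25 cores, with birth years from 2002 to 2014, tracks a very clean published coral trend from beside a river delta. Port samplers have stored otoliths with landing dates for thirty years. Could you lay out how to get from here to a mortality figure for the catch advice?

Your mortality figure depends on that maximum age, and agreement with the coral has not yet secured it. A clean coral trend can lie above what local fish record, even beside a delta. During the decline, cores that match a high reference have been assigned birth dates that are too recent. If your oldest fish is really 18, using 16 inflates mortality by about an eighth and makes the stock look more productive than it is.

1. Build a local baseline from the stored otoliths. Choose 25 to 30 spread over the thirty years and several sites, and mill about 0.2 mm from the ridges flanking the sulcus. Regress their Δ14C on the midpoint dates of edge formation, with 95% prediction intervals.

2. Compare this baseline with the coral in both slope and level. Your implied age bias is approximately −(coral − baseline)/|slope|. An excess near 5‰ means about two missing years, but measure it, because yours could differ in size or sign.

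3. Establish that the juveniles live in the water the baseline represents. A nursery in the delta could deplete cores and make good ages appear too high. If the nursery is unknown, treat the ages as unvalidated.

4. Date the cores as capture year − zones + fractional spawning time + half the years of growth sampled.

5. Calculate the sum of squared residuals from the baseline for each whole-year age shift from −3 to +3. The lowest sum identifies the best-supported shift, with a positive shift indicating undercounting.

6. If zero is best, keep 16. Otherwise, re-examine the sections for the source of the discrepancy, revise the readings and take the new maximum.

7. Put that age into your estimator. Carry a year on either side into the catch advice, along with the estimator's own uncertainty, since neighbouring shifts can fit almost equally well.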